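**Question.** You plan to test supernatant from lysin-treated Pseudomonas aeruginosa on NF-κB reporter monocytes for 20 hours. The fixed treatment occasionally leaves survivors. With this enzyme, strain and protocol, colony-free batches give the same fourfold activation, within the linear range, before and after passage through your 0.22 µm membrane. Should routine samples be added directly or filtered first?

**Model answer.** Filtering discards part of a sample before measurement. Such a step biases the result when the discarded part holds an appreciable share of the target. Some lysin-treated material loses its NF-κB activity altogether on filtration, possibly because the stimulants are caught in enzyme-bound aggregates.

Here, however, matched samples respond equally. They are above baseline and within the linear range, so neither inactivity nor saturation explains the agreement. The membrane therefore retains negligible activity under these conditions.

Direct addition would recover no extra signal and would sometimes introduce live bacteria, which can kill monocytes. Filter the routine samples through the same membrane, assay the filtrates and report fold activation over vehicle.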